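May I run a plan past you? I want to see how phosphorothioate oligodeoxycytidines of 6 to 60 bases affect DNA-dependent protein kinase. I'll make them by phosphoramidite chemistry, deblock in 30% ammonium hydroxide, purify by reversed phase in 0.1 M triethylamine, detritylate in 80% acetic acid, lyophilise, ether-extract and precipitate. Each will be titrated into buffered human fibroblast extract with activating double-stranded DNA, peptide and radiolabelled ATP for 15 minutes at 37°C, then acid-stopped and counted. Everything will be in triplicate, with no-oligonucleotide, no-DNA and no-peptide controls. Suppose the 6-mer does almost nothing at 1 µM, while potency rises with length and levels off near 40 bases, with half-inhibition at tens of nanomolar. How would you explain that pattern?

Your half-inhibitory concentration is a useful check on whether synthesis leftovers could be responsible. At 30 nM, a 40-mer carries roughly 1 µM of counterions. Even a hundredfold excess of triethylammonium or acetate would be about 0.1 mM, too little to disturb a buffered assay, and lyophilisation, extraction and precipitation remove most of it. The nearly inactive 6-mer also went through the same chemistry and, at 1 µM, supplies five times as much nucleotide. Contaminants are therefore a poor explanation.

Could the oligonucleotide use up an assay component? Roughly micromolar backbone charge cannot appreciably deplete the usual millimolar magnesium or hundreds of micromolar peptide. The plateau could reflect titration of the enzyme itself, but that needs tens of nanomolar binding sites, whereas dilute extract probably supplies roughly a few nanomolar DNA-PK. Other extract proteins may bind some oligonucleotide, so treat the potencies as apparent values.

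I would read your pattern as real, length-dependent inhibition through binding of the phosphorothioate chain to DNA-PK, most likely at DNA-binding surfaces on Ku, the catalytic subunit or both, preventing activation by duplex DNA. A 6-mer, roughly 3 to 4 nm long, makes too few contacts to hold on. Longer chains make more, helped by the sulfur-containing backbone's affinity for protein, until at around 40 bases the available surface is covered and extra length adds little. The plateau is only an approximate guide to site size. If the mechanism is competitive, raising the activating DNA concentration should shift half-inhibition to higher oligonucleotide concentrations.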